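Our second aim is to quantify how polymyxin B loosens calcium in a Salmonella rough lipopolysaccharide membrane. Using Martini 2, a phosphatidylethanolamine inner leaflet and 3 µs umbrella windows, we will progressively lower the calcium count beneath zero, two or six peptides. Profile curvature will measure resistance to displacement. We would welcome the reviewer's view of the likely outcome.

Review: This aim assumes that a material stays in one physical state while an ingredient is drawn out of it. If it sets solid partway, at a point that depends on the treatment, the curves mix the effect of setting with the interaction under study.

In a closely related Martini 2 membrane, calcium depletion can freeze the headgroup sugars, ions and water, and colistin advances the onset. This is a suspected artifact, though polymyxins also order real lipopolysaccharide. For your lipid and peptide I can only suspect the same behaviour. If it occurs, curvature will probably increase with dose, suggesting that polymyxin B secures calcium even if it really loosens it.

Please settle this before comparing profiles. For every window, produce time-averaged maps of calcium, core and headgroup water from the last microsecond, and calculate lipid A phosphate fluctuations over that interval. Freezing should appear as sharp spots, especially in water, together with fluctuations below those of an unbiased membrane without peptide. Mark the affected ranges, and compare curvature only where every loading is mobile. If stiffening follows freezing, report that the two are inseparable.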